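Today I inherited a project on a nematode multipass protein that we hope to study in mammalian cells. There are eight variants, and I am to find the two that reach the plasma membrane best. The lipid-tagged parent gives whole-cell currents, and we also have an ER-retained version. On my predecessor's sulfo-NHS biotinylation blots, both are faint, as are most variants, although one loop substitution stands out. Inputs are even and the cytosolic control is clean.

What bothers me is that the working parent looks like the retained version. This reagent reports a protein only if it has reactive amines outside the cell, and even inputs say nothing about that. Mouse TMC1 can carry current while labeling weakly. Inaccessible lysines are the likely reason, though that is untested. My standout variant might simply be easier to label.

I'll begin with predicted structures of our exact constructs, setting aside extracellular lysines that are buried, lie near the membrane or form salt bridges. To keep using biotin, I would need exposed lysines that the variants leave alone, plus a surface control that labels far better than the retained one. The last condition has already failed, so I'm moving to imaging.

1. I'll put mCherry on the C terminus of every variant and both controls, and cotransfect EGFP-CAAX to mark the plasma membrane. Antibody staining after permeabilization would also do, once validated on the controls.
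2. With sample names hidden, I'll choose confocal sections showing a clear cell edge. Acquisition and thresholding rules will stay the same throughout.
3. I'll compute a thresholded Manders coefficient for every cell. The numerator is EGFP intensity summed over pixels where both colors exceed threshold, and the denominator is all above-threshold EGFP intensity. Retained protein should score near zero.
4. Cells vary a lot, so the controls' spread will determine how many I image. I'll order variants by their means over independent transfections, with gaps inside replicate variation counted as ties. The score is only established for large differences.
5. Since overlap doesn't demonstrate insertion, I'll isolate plasma membranes from the front-runners and blot them, normalizing to Na/K-ATPase. Stray organelles will contribute signal, so I need the retained control and an ER marker alongside.

Any variant supported by both measurements stays, however poorly it biotinylates. Its current will still need measuring, because surface abundance alone won't predict that.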